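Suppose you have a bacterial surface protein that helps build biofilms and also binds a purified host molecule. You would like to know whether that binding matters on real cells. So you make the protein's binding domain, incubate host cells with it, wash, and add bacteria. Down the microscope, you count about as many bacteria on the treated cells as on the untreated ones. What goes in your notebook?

Write "ligand not involved" and you may have discarded the right answer. A protein that builds biofilms may bind copies of itself. Your domain could be covering the host molecule perfectly well while offering bacteria a new handle, so that the losses and gains cancel. Leaving out zinc, which encourages some of these proteins to pair up, is no guarantee against it.

The most useful change is to cover the ligand with something else. Find a different adhesin that binds it, and compare that domain with the original, a nonbinding relative and buffer, keeping the proteins equimolar. Then record two things for every donor. One is adherence, the treated mean divided by the buffer mean, times one hundred. The other is the fraction of bacteria sitting in clumps.

If the substitute inhibits and the nonbinder doesn't, you have support for shared ligands. If the original gives the same total with fresh clumps, suspect a bridge. The evidence for that mechanism is slim, so immobilise the domain and see whether it catches only bacteria carrying the adhesin. Domains that don't self-associate may block perfectly normally.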